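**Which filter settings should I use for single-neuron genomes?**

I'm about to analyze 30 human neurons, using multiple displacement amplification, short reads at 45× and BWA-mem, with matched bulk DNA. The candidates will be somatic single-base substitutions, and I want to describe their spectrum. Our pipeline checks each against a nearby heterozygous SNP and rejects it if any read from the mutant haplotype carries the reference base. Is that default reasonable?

Yes, that default fits your job.

The time to question it is when you call small deletions from this sort of library. There, insisting on perfect linkage rejects something like 30% of known germline deletions that are close enough to a SNP to phase. Admitting a lone reference-looking read on the deletion haplotype recovers about half of them. It also admits more artifacts, so it calls for a germline recovery check and false discovery control in each cell.

Your candidates are single-base substitutions, which are what the strict rule was designed for, and it works for them. The deletion problem gives you no reason to weaken it. A mixture of mutant and reference bases on one haplotype is just what you expect from a copying error or damage to one DNA strand, and letting those through could distort your spectrum.

You can follow the ordinary procedure:

1. Identify confident germline heterozygous SNPs in the bulk sample.
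2. Call substitutions in each neuron with your normal base and mapping quality filters, and remove inherited variants.
3. Collect reads or read pairs covering both a candidate and a heterozygous SNP. Candidates without any cannot be judged by linkage, so leave them out.
4. Determine which SNP allele accompanies the mutant base.
5. Keep the candidate only if every informative read with that allele has the mutant base, and no read with the other allele has it.
6. Apply the pipeline's usual support threshold and cell quality checks, since agreement among very few reads is weak evidence.
7. Tabulate the surviving substitutions by type and surrounding sequence context.

You will be seeing only the part of the genome within reach of a heterozygous SNP, so describe the result as the spectrum of phaseable substitutions. Leave the setting at zero conflicting reads and go ahead.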